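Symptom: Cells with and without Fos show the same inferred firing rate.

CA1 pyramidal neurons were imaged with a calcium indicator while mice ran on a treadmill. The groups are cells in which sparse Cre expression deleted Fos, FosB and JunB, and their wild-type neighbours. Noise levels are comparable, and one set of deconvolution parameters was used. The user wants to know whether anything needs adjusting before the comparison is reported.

Scaling up either group's rate here would create a difference that the data do not support.

Diagnosis: Adjustment becomes a concern when CA1 cells are sorted by a Fos reporter. In slices, induced cells yield less calcium signal for each action potential than non-induced cells, even though their kinetics and intrinsic electrophysiology look alike. Common inference settings then probably miss more Fos-high spikes, and matching rates suggest greater or differently patterned firing in that group.

These groups, however, are defined by gene deletion. Cells lacking Fos, FosB and JunB have a calcium signal per spike similar to that of wild-type cells, so the reason for correcting is absent.

Action: Keep the shared deconvolution parameters and apply the usual quality criteria to both genotypes. Calculate the knockout-minus-wild-type difference within each mouse, then report its mean and confidence interval across mice. Describe the inferred rates as similar, to the precision that interval allows. This comparison needs no group-specific scaling and no caveat about spikes hidden by Fos induction.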